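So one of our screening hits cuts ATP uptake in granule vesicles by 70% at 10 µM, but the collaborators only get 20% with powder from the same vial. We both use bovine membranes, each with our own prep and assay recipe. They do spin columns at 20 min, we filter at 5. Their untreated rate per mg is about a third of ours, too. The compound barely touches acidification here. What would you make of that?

My best bet is that the hit is real and their assay understates it. By 20 minutes uptake may be near its plateau, letting inhibited vesicles catch up. Dividing that plateau by 20 minutes would also explain their low rate. Unchanged acidification argues against pump inhibition, though check oxonol too, since ATP uptake depends mainly on membrane potential.

Next I'd suspect background. If their prep is less active, bound ATP or free label passing through the column could make up much of the signal. Both labs should calculate inhibition after subtracting a bafilomycin blank, and they should run a column without membranes.

Third is the recipe. Higher ATP would weaken a competitive inhibitor, while BSA or more membrane would soak up a hydrophobic one. Compare those, along with magnesium and preincubation, and send them your DMSO stock to remove any difference in dissolution. Their medium could also suppress transport despite a healthy potential, leaving mostly background. Look for sulfate, phosphate or phosphoenolpyruvate, and compare chloride and ATP together: the chloride optimum is near 5 mM at 1 mM ATP and rises with ATP, and uptake collapses well above it.

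The quickest test is for them to run 2, 5 and 20 minutes with vehicle, 10 µM compound and 100 nM bafilomycin, in both media if the recipes differ. Strong inhibition early means timing, while a large signal surviving bafilomycin means background. If your medium restores uptake, they should drop those additives and titrate chloride at their ATP concentration. If none of these appears, swap membranes and see whether the discrepancy follows the prep or the protocol. Then compare full dose responses within the linear range, because 70% versus 20% could reflect either a potency shift or a lower ceiling.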